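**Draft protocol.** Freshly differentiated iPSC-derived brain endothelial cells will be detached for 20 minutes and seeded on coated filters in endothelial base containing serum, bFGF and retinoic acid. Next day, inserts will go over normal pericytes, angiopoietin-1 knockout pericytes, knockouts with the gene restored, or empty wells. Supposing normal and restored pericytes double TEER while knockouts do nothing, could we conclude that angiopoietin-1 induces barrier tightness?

**Comments.** Off-target editing would be most readers' worry, but the restored line covers that. Less visible is that the assay begins with newly dissociated cells. Such treatment can leave cells impaired, so later results describe how they cope with injury. T cells digested out of the brain's outer membrane reportedly survive stimulation poorly, possibly for this reason.

Here the impaired cells would be your empty-well controls. This seeding method can cost half their resistance, which pericytes give back. Your result would implicate the gene, but could not distinguish barrier induction from recovery after plating. Fresh cells need the same protection as thawed ones:

1. Split one endothelial suspension, seeding half with 10 µM Y-27632, a ROCK inhibitor, and half without.
2. At 24 hours, give both compartments inhibitor-free medium, then set up all four conditions from each half.
3. Read TEER daily for a week.
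4. Call the effect rescue if it appears only without inhibitor and ends near the treated monoculture. Claim enhancement only if it exceeds that control.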